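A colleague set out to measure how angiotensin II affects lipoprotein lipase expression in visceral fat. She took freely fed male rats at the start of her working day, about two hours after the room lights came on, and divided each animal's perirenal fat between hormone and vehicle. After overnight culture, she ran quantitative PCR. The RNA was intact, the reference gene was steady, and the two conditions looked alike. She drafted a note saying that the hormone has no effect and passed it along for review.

The conclusion is premature because of when she took the tissue. She was right to avoid fasting, which can abolish the response, but a night of eating does not make fat responsive by morning. Angiotensin II lowers this transcript in perirenal fat removed six or twelve hours after lights-on, with no detectable effect in fat removed at lights-on or mid-dark. The probable explanation is the daily rise and fall of phospholipase C β4, which carries the signal. Her slot is untested and lies near an unresponsive time.

She should repeat the work, starting euthanasia six hours after lights-on and keeping food in every cage until then. Additional rats should follow shortly afterward. Each animal should supply a piece to freeze, a vehicle culture, and a culture given 1 µM hormone for 12-24 hours.

Because support for the window is thin, she should also collect a group at lights-on and compare the groups' treated-minus-vehicle ΔCt values directly. If the later tissue still fails to respond, she should measure phospholipase C β4 protein in the frozen pieces before calling the hormone inactive.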